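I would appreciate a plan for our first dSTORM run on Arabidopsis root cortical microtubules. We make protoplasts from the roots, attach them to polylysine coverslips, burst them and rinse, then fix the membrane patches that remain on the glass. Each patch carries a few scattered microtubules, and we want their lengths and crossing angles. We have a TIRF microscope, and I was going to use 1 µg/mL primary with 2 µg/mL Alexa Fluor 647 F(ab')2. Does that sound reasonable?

Yes, go ahead with those concentrations. Ordinary amounts of secondary become a concern in whole roots, where the wall keeps the cortex away from the glass, deep illumination excites surrounding tissue, and dense bundles blink on top of one another. Your preparation removes the wall and the cell body, leaving scattered filaments within reach of TIRF. Cutting the secondary to the roughly 0.04 µg/mL suggested for whole mounts could leave unlabeled stretches that you would mistake for filament ends.

1. Block the patches, apply your primary for about an hour, and wash. Leave the primary off one coverslip as a control, since antibodies can stick to polylysine.

2. Apply the secondary at 2 µg/mL for about an hour in the dark. Wash thoroughly and postfix briefly.

3. Add fiducial beads and freshly prepared thiol imaging buffer with an oxygen scavenger.

4. Find patches at low power in TIRF, then raise the power until individual molecules blink separately. Record 20,000-30,000 frames, setting the exposure so that a blink spans two or three.

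5. Run single-emitter fitting, subtract the beads' drift, and link repeated detections of the same blink.

6. Inspect the reconstruction. Antibody-coated microtubules should be continuous and around 50-60 nm wide, and the control should be almost empty.

7. Trace each filament's centerline to obtain its length, and measure angles between tangents at crossings. Flag filaments that reach a patch edge, because bursting may have cut them short.

8. Repeat with independent protoplast preparations and summarize each separately. Describe the results as belonging to protoplasts, since wall removal can rearrange the array.

If you later image intact roots, revisit the labeling. Even there, the benefit of heavy dilution differs from lab to lab, so check it with a dilution series of your own.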